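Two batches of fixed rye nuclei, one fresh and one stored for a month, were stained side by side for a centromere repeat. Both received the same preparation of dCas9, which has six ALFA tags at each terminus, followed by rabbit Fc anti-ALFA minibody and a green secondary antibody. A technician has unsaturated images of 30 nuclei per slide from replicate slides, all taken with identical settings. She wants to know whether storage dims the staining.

Each focus has intensity I = Nq + B, where N counts bound complexes, q is signal per complex and B is nuclear background. With two antibody layers, short tag arrays reduce q, and three tags per end cost about half the signal. This protein already has six per end, the best tested layout, and both batches share it, so no redesign is needed. Subtracting B leaves Nq, the staining she wants to compare. She should average I − B per slide and divide the stored mean by the fresh mean, judging any drop against the variation between replicates.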